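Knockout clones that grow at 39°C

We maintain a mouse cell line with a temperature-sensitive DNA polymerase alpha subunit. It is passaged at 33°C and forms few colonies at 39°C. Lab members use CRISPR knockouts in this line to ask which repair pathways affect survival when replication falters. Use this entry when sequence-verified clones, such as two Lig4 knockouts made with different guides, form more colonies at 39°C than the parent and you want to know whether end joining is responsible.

1. Blot for the polymerase before making more clones. Use the clones and passages you scored, the mutant parent and a wild-type line. Grow them at 33°C, transfer them to 39°C for as long as the parent needs to lose the subunit, and include a loading control. Faulty replication can generate variants, and cloning favors the healthiest. Clones from different guides can therefore each have recovered the polymerase. The frequency of this is unknown, so examine every clone.

2. Judge each normalized band against the heated parent. If the subunit has come back, log the phenotype as improved survival with recovered polymerase, and draw no conclusion about end joining. That clone no longer has the deficiency you meant to study. If the parent retains the protein while failing to grow, abundance is uninformative and the remaining steps must decide.

3. Disrupt a second dedicated pathway member. Xrcc4 is a better choice than the Ku genes, which also act at telomeres. Unchanged survival argues against an end-joining explanation.

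4. Retest in freshly edited, early-passage populations, which have had less time for selection. Blot any rare colonies that emerge, since they may be suppressed variants. For an important result, deplete the polymerase with a degron in otherwise normal cells as an independent test.

5. Re-express Lig4 beside an empty-vector control, and sequence the polymerase allele. These cells cannot be backcrossed, so add-back is the main test of cause. Survival that persists despite working Lig4 points to another change. If both survival and polymerase levels fall, the knockout itself was affecting abundance.

6. Attribute the effect to end joining only when the polymerase stays depleted, the second knockout agrees, fresh edits reproduce the benefit and add-back removes it. All four matter, because a variant that improves enzyme activity or circumvents the defect can leave the blot unchanged.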